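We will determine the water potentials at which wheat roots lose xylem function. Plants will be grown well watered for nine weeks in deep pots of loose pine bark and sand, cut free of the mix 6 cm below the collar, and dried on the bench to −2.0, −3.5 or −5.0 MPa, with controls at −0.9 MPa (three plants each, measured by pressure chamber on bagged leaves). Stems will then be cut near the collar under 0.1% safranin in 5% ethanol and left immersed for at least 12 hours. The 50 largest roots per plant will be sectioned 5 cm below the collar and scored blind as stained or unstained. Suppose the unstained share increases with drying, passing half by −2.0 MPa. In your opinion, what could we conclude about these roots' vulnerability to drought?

If your threshold proved wrong despite well-stained controls, I would look back at harvesting. Loose bark and sand should come away with little injury, but cutting the plants free at 6 cm severs the roots before drying, and you then score just 1 cm from the wound.

Wheat root vessels can readily span that centimetre. Once opened, they admit air under very slight tension, and further drying can spread it into neighbouring conduits. The exposed stumps can also dry beyond what the bagged leaves indicate. Both effects grow with bench time, so they can mimic a vulnerability curve while affecting your briefly dried controls least. Since essentially every scored root is cut, this could account for much of the result.

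Good control staining would not clear the method, either. Dye can wick into short, open vessels that had already emptied, and you have removed most of the root tissue whose suction should draw it through functional ones.

You could conclude that severed stumps stain less as they dry, but not that half of intact roots fail by −2.0 MPa. That figure probably overstates their vulnerability. Wash out whole root systems, dry the plants intact, equilibrate them in bags before measuring water potential, and cut the roots only after staining.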